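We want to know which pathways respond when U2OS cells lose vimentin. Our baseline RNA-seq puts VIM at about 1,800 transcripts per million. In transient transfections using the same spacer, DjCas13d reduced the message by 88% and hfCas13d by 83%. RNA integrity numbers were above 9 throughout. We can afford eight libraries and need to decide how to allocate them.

Spend all eight libraries on hfCas13d, four with the VIM guide and four with a non-targeting guide.

The reasoning starts from what the comparison contains. A guide that finds its target activates Cas13d, which then cleaves unrelated RNAs too. A non-targeting guide leaves it inactive. Hence:

Measured change = response to vimentin loss + effects of bystander cleavage.

The control cannot cancel the second term, and replication only measures it more precisely. That term grows with the amount of activated enzyme, and so with target abundance. For a message as plentiful as VIM, DjCas13d can push hundreds of genes up or down while rRNA remains intact, which makes your integrity numbers a poor guide. With hfCas13d, the term is usually much smaller, and five points of knockdown is a cheap price.

Because laboratories report mixed results, test this before sequencing. Co-transfect an untargeted fluorescent reporter and, at 24 to 48 hours, compute the targeting to non-targeting signal ratio for each enzyme. Values consistently under one indicate trouble, although normal values do not prove specificity. Confirm key hits without Cas13.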